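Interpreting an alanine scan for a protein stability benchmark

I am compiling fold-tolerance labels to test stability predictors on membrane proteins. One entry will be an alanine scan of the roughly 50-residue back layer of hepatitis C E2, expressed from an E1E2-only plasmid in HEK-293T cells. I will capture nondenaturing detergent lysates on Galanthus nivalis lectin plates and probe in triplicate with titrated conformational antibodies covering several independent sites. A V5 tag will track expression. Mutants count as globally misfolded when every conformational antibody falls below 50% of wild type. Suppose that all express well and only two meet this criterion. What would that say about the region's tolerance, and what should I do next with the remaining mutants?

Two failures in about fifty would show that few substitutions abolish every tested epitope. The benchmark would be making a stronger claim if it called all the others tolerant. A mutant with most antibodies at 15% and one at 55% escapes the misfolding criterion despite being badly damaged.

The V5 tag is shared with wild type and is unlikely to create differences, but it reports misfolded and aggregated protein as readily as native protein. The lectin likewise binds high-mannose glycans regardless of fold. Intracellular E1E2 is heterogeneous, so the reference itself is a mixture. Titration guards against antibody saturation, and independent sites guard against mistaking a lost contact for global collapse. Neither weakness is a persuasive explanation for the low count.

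All of this takes for granted that E2 on the plate represents E2 in the membrane. Your benchmark concerns membrane proteins, yet the antibodies see only material that has been extracted, captured and washed. Those steps could alter epitope exposure or favour a subset of molecules, and normalising to wild type would not correct an effect peculiar to mutants. Further tests on the same lysates would inherit the problem.

Principle does not say which way the formats would differ, or by how much. That had to be measured experimentally for E1E2: they agree for most of the protein, but in the back layer many mutants that pass in lysate can look globally misfolded in cells, perhaps a third or more of the region. The evidence is narrow, the cause is unknown, and neither format is ground truth.

Two failures would show only that most mutants retain some binding after solubilisation, and calling the region tolerant risks many wrong labels. Repeat the antibody panel on all remaining mutants by flow cytometry of fixed, permeabilised cells, using the same criterion. Keep those that disagree out of the tolerant class.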